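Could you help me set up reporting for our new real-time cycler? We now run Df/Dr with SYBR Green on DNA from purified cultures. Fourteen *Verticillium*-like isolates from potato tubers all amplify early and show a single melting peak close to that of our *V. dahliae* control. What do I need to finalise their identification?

Report them as presumptive for now. Your instrument still relies on primers that can amplify *Gibellulopsis nigrescens*, a similar fungus also found on potato, as well as *V. isaacii* and *V. longisporum* A1/D1. A single melting peak does not establish whose DNA was copied.

Have all fourteen sequenced using ITS1/ITS4, then see where they cluster in a bootstrapped tree of trusted *Verticillium* and *G. nigrescens* sequences. Believe clean reads over the curves. Little is known about the cross-reaction under your conditions, so add a well of verified *G. nigrescens* DNA if you can.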